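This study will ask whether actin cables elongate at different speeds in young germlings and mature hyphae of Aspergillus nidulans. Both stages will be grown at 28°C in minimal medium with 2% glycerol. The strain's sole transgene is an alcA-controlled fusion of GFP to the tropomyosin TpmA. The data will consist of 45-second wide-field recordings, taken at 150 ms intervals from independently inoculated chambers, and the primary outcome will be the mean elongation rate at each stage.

The glycerol recordings will be analyzed as collected. A switch to 2% threonine with 0.01% glucose is needed when alcA drives Lifeact, which stabilizes cables on glycerol and makes them elongate about six times too slowly. This strain contains no Lifeact, and glycerol expresses its tropomyosin marker at approximately the native level.

For every cable remaining in focus, elongation rate will equal length gained divided by time spent growing. Rates will be averaged by cell and then by chamber, and the difference between stages will be reported with a confidence interval.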